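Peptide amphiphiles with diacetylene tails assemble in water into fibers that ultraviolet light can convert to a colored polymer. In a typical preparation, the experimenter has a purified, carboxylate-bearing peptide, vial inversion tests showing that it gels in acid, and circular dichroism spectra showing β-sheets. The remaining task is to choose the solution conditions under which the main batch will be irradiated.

Choose by measuring polymer formation itself. The acid gel looks promising, but suppressing charge can lower reactivity, probably because the reaction requires an orientation that neither gelation nor β-sheet structure guarantees. Start at pH 7 without added salt, even if the sample pours freely. Irradiate 5 mM portions at pH 5, 7 and 9, collecting spectra from 30 seconds to one hour. Compare absorbance integrated over 400 to 700 nm, then test smaller pH steps around the best. Evidence for a neutral optimum is narrow, so screen each new sequence.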